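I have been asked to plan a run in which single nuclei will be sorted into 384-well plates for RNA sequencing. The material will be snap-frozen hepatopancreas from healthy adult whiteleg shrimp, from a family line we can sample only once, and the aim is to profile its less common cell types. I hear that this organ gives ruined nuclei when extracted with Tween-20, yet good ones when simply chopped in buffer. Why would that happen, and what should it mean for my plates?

The cause isn't settled. Freezing and thawing may already free the nuclei, leaving them exposed to a detergent that has little else to do. But the bench experience comes from separate preparations, so digestive enzymes, rough handling or poor samples could also explain the damage. What I can rely on is that detergent-free mincing gives smooth, round nuclei. A sorter can't repair degraded ones, so omitting Tween-20 from the extraction is my best bet, along with speed and cold.

I'll make a stock of 146 mM NaCl, 10 mM Tris-HCl at pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂. For mincing, I'll mix 2 mL of it with 20 µL of 2% BSA and 1.86 mL of nuclease-free water. For washing, I'll dilute stock one to one with nuclease-free water and add RNase inhibitor to 40 U/mL. These are workable amounts, though not necessarily the best.

A 10–50 mg piece will go directly from dry ice into 1 mL of mincing buffer on ice. I'll cut it finely with spring scissors for a minute, then pipette for 30 seconds with a P1000 and another 30 with a P200. Next come the 40 µm and 20 µm strainers, a 1 mL mincing-buffer rinse of the well and strainers, and 3 mL of wash. After five minutes at 500 g and 4°C, I'll resuspend in 20 µL of wash per milligram and look for unbroken outlines in trypan blue, expecting some debris.

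Because this line is irreplaceable, I'll first divide spare frozen tissue from three ordinary shrimp and process it identically with and without 0.03% Tween-20. Detergent earns a place only if it gives at least as many intact nuclei per milligram. Appearance can't tell me whether a library will work or how the nuclei will fare in sorting. I'll therefore check RNA quality and sequence one trial plate before touching the family samples, and hold back a piece of each.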